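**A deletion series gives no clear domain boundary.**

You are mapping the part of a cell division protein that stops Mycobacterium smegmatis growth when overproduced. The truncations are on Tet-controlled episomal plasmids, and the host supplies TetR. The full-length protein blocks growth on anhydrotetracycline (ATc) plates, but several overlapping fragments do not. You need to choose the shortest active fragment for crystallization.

Most people first raise the ATc dose or switch to weaker repressor expression. Neither reliably settles the matter, because repression can persist during induction. An active fragment that accumulates poorly may never reach its inhibitory threshold, making the deleted region look essential. Remove TetR altogether before drawing boundaries.

1. Prepare one batch of competent cells lacking TetR. Electroporate equal amounts of every truncation, empty vector and the full-length inhibitor, and include a sample without DNA.
2. Put those same preparations into TetR cells without ATc. Remake any that transform poorly there.
3. Count colonies from dilutions on selective plates. Within each host, divide the fragment's colonies per microgram by those of empty vector. Repeat independently.
4. Treat a repressor-free ratio under roughly 0.01 as positive, tuning that value to your scatter and retesting close calls. Active constructs tend to lose around three orders of magnitude or more, whereas inactive ones can lose one.
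5. Rank potency by spotting tenfold dilutions of TetR transformants on several ATc doses from 0 to 50 ng/mL. Read any broth cultures within hours, as cells with lost or rearranged plasmids can dominate by the next day.
6. Mark a fragment active if either assay reproducibly shows inhibition against empty vector, and record whether this required removing TetR. Mark it non-inhibitory at the expression achieved only if induction is negative and it transforms and grows normally without TetR.
7. Sequence promoters and inserts from repressor-free colonies of negative fragments. Compare tagged boundary-defining negatives with the full-length protein on a Western blot. Transcript is insufficient evidence, and a scarce fragment leaves the boundary unresolved.

Now choose the shortest fragment that is positive in either assay. Loss of transformants does not tell you whether it kills or arrests cells. Support for the numerical guides is narrow, so check them against your own controls.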